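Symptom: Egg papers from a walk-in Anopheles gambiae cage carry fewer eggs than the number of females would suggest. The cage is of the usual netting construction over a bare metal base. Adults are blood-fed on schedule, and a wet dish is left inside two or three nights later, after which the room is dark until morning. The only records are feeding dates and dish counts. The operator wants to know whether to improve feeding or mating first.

Low counts can arise when females lay normally but miss the dish. In darkness they often deposit eggs on reflective flooring, probably mistaking it for water, and the shortfall then mimics poor feeding or mating. Before changing either, put the dish close to where the females rest and keep a dim lamp pointed at it for the whole dark period. Begin at the lowest brightness that makes it stand out. Support for this fix is practical and limited, so confirm it by checking the floor after nights with and without the lamp.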